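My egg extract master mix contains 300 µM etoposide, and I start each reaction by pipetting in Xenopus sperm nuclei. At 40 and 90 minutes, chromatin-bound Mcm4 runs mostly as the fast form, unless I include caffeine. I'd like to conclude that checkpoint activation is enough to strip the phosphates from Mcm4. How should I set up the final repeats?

Take etoposide out of the mix and add it about 30 minutes after the sperm, once you see formed nuclei. Present during decondensation, it traps topoisomerase II, stunts nuclei and lowers chromatin-bound Cdc7 independently of the checkpoint. Cdc7 otherwise outruns checkpoint-driven dephosphorylation, so your result probably needs both effects. Caffeine rescue cannot establish that the checkpoint is enough.

Experience varies between labs, so compare both schedules, with and without caffeine, checking nuclear size, Cdc7 and checkpoint activation. Expect late dosing to preserve the Mcm4 shift.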